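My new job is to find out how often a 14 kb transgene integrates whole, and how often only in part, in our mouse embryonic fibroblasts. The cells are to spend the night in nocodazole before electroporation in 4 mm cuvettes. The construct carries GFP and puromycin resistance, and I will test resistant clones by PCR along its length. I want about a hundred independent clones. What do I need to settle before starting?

Ordinarily I would load our 300 V program, but that could kill the cells I need for clones. In one such fibroblast line at least, most cells die when a large plasmid is delivered at that voltage after overnight nocodazole. With 15 hours of drug and 250 V, the great majority live and still transfect well.

So I will start with 700 ng/ml nocodazole for 15 hours. Each cuvette gets 250 µl of cells in Opti-MEM with GlutaMAX and 20 µg of ethanol-washed plasmid from a 2 µg/µl stock. I will give two 10 ms square pulses at 250 V, 10 seconds apart.

Experience is mixed across labs, so I need to see how our cells respond. I will pool floating and attached cells from one treated culture and use one DNA preparation. Equal live numbers will get no pulse, 250 V or 300 V. The next day I will count live green cells, using the unpulsed sample as my survival baseline.

I will make the clones at 250 V unless 300 V gives as many live green cells or more.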